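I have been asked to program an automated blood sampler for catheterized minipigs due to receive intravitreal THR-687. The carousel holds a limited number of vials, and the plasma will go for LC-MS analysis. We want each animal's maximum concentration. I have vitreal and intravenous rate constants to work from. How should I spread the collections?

The sampler builds a profile from preset moments, so it only catches a maximum that I bracket. Direct vitreous-to-blood transfer would point me toward two hours, yet THR-687 peaks in minipigs around 12–24 hours. I'll simulate slow transit too.

Labs and drugs differ, so I'll check with one dose, collecting frequently from the first hour through three vitreal half-lives, including overnight, and occasionally to six. If the direct curve matches, I'll keep it. If the peak is clearly later, I'll fit a transit compartment and concentrate my vials around the observed plateau.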